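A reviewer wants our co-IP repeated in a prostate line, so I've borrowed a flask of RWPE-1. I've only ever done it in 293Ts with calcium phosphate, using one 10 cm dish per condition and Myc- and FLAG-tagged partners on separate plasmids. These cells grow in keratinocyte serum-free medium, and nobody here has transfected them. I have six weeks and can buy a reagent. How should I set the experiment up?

I'd buy Lipofectamine 3000, optimise for a week and plan on two or three 10 cm dishes per condition, since expression will be well below that in 293Ts. Avoid calcium phosphate, because calcium promotes differentiation in these cells.

Keep them in keratinocyte medium with its EGF and bovine pituitary extract. It won't stop trypsin, so use trypsin inhibitor or 2% serum in PBS, then spin the cells down. Start expanding now, test for mycoplasma and freeze a few vials.

For the pilot, transfect GFP in a 24-well plate at about 70% confluence, trying 50, 100, 250 and 500 ng DNA, each with 0.75 and 1.5 µL lipid, plus 2 µL P3000 per µg DNA. Less DNA gives more positives in some lines, possibly by provoking less antiviral defence, so don't top up the low doses with empty vector. The pilot will show whether RWPE-1 is one of them. Change the medium after four to six hours. Around 20 to 30% positive with healthy cells is usually workable. Then blot for both of your proteins at 24 and 48 hours to choose the harvest time, plasmid ratio and total dose, since protein yield matters most for a co-IP.

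Scale up about thirtyfold per dish, premixing the plasmids so they enter the same cells. Include both partners together and each alone, with empty vector replacing only the missing partner. Use the lysis buffer that worked before, pooling dishes into 0.5 to 1 mL and aiming for 1 to 2 mg protein. Save 2 to 5% as input, incubate the rest with 20 µL anti-FLAG beads for two to four hours at 4°C, and wash as usual. FLAG peptide elution helps if either partner runs near the antibody chains. Run a 293T sample alongside as a positive control.

If expression is still poor at the end of week two, use nucleofection if you can borrow the machine, or lentivirus, which takes about three weeks once the inserts are cloned. With a good antibody, you could also pull down one tagged protein and detect its endogenous partner, which is more convincing. And if the reviewer only specified a prostate line, PC-3 is an easier fallback, provided a cancer line suits your claim.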